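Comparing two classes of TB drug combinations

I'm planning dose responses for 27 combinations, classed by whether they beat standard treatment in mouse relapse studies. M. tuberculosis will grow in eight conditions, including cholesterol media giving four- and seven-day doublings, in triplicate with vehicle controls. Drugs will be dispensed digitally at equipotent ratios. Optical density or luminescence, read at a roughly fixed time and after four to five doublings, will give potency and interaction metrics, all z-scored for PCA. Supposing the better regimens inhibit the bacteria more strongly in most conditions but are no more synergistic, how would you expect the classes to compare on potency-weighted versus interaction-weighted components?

Let's picture our matrix: 27 rows of combinations, with columns for potency and interaction in each condition. Z-scoring puts the columns on the same scale, and PCA finds those that vary together. If the better regimens inhibit more strongly in most conditions, we have many correlated potency columns carrying the class difference, which should give us a prominent component.

Now, could read time manufacture or hide that difference? With a seven-day doubling, an early fixed read may cover only one doubling, whereas four to five take 28 to 35 days. That changes dynamic range and apparent potency. But both classes share the schedule within each condition, and z-scoring removes each column's overall offset and scale. To overturn our answer, timing would have to reverse the class ranking across much of the panel. We're more likely to get a few noisy slow-growth columns, and since we collect both reads, we can compare them directly.

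We should also ask whether stronger inhibition automatically looks like synergy. It needn't, because interaction is scored against what the constituent drugs do alone. Strong drugs can combine additively. PCA may mix the two kinds of metric somewhat, so we identify components by their loadings.

So we expect the classes to separate along potency-weighted components, with the better regimens towards stronger inhibition, whichever sign that axis takes, and probably some overlap. On interaction-weighted components, we expect them largely to overlap, even if those components explain substantial variance. In this panel, potency would be the feature associated with better relapse outcomes.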